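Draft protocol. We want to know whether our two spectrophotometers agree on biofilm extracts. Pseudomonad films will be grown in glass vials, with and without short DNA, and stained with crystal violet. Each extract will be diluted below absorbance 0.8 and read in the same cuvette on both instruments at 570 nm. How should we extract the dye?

Comments. Detector saturation is the obvious worry, but the dilution covers it.

The extraction may also be incomplete, and uneven losses distort comparisons between samples, as they do when rinsing strips different amounts of carbon from different soils. Ethanol can leave extra dye in DNA-grown films, so comparing attachment would call for a further elution with 10% acetic acid.

That may well happen here. However, each extract is compared with itself, and whatever stays on the glass is missing from both readings. It cannot create or hide disagreement between instruments. Ordinary ethanol elution will do.

1. Elute in 5 mL of ethanol for one hour.
2. Dilute, and read promptly on both blanked instruments.
3. Plot each pair's difference against its mean.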